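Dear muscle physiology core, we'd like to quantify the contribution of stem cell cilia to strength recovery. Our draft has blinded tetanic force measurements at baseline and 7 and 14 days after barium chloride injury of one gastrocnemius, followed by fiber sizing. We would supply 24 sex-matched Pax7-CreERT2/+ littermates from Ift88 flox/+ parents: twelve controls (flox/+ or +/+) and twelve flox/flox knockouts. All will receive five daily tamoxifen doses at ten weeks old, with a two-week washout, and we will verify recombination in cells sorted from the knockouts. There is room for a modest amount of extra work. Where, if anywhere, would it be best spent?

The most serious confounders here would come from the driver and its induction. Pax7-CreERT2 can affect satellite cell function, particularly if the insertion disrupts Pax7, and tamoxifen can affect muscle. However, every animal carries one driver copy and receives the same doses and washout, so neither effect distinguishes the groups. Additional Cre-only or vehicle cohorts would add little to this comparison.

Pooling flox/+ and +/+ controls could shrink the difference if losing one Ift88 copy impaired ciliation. That matters when the aim is to quantify a contribution, especially as this cross makes about two thirds of the controls heterozygous. Is one copy enough in muscle stem cells? General genetics cannot decide that, and checking recombination in knockouts will not address it. With only about four +/+ mice, you could not count on detecting a partial defect within the control group either.

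The experimental evidence, which is still sparse, is that conditional Ift88 heterozygotes can lose some stem cell cilia and regenerate less well than wild types. There is thus a real risk of understating the effect, and adding more pooled controls would leave that bias in place.

Put the extra work into supplying twelve Pax7-CreERT2/+; Ift88 +/+ controls alongside the twelve knockouts, all on the same tamoxifen schedule, and omit the flox/+ mice. With one parent carrying a single Cre allele, each required genotype is one eighth of pups. That means 96 births on average, so plan for about 120 to leave room for matching sexes.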